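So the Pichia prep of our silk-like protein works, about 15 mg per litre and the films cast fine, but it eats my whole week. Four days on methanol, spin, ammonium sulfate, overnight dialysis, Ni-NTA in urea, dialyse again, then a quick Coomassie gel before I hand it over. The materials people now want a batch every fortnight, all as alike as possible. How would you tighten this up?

I'd drop the first dialysis and make fewer, larger batches. One pooled lot split into fortnightly portions gives the best consistency, provided a stored portion still casts well, so test frozen and lyophilised samples first.

1. Start every run from a single-use vial of one glycerol bank. Fix the induction density, flask fill, temperature, methanol feeds and harvest time.
2. Compare yields and band patterns at 48, 72 and 96 hours once, as the last day may add little.
3. Dissolve the drained ammonium sulfate pellet directly in urea binding buffer, adjust to pH 8, clarify and load. Ni-NTA generally tolerates the residual salt, but check the flow-through initially and dilute if binding suffers. Frozen pellets also make a handy stopping point.
4. Keep the resin load and wash volumes constant. Use fresh, unheated urea to limit carbamylation.
5. Standardise protein concentration, temperature and timing for the final dialysis, and the delay before casting, because silk-like proteins can start assembling as urea leaves.
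6. Run each gel beside a retained reference, and record concentration, pH and conductivity against agreed limits.
7. Check both ends of that reference once, by Edman sequencing plus mass spectrometry or a blot for a C-terminal tag. Pichia can clip and O-glycosylate disordered proteins rich in serine or threonine, so even a high band may be a fragment. If your sequence has its own histidine clusters, tagless fragments may also bind Ni-NTA, even in urea.

If handling volume is the bottleneck, tangential flow filtration could replace precipitation, though shear may aggregate silk proteins. If shaker space is limiting, a core facility fermenter run could cover months. Before switching, have the materials group compare films from the old and new processes.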